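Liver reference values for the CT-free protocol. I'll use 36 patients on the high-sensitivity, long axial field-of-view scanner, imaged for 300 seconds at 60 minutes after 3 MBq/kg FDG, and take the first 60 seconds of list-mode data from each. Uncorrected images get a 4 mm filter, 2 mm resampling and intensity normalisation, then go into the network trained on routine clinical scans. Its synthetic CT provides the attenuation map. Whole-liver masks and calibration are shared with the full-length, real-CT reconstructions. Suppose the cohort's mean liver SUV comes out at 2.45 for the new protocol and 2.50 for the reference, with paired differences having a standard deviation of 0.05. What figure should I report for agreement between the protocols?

Report a mean bias of −0.05 SUV, or −2.0%, for the new protocol relative to the reference, with 95% limits of agreement of about −0.15 to +0.05 SUV (roughly −6% to +2%).

The bias is 2.45 minus 2.50. The limits are that bias plus or minus 1.96 times the standard deviation of the paired differences, which gives a margin of 0.098. They describe where about 95% of individual patients' differences should fall, assuming those differences are roughly normally distributed.

With 36 patients, the standard error of the bias is 0.05 divided by 6, or about 0.008, giving a 95% confidence interval of approximately −0.067 to −0.033 SUV. The underestimate is therefore distinguishable from zero, but it is small beside the ordinary scan-to-scan variation in liver SUV, which is roughly 10%.

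The one feature that gives pause is feeding 60 seconds of data to a network trained on routine scans. It would matter if the inputs were much noisier than the training images, enough to distort the synthetic CT. Here, the scanner's several-fold higher sensitivity puts one minute in roughly the same count range as a conventional clinical acquisition, and the 4 mm filter reduces noise further. A whole-liver mean also averages over a very large number of voxels. In any case, whatever the shorter acquisition contributes is part of the protocol being tested and is already included in the paired differences. Shared masks and calibration keep those two sources of variation out of the comparison.

Show the data as a Bland–Altman plot, with this sentence in the results: "Mean liver SUV was 2.45 with the 60-second CT-free protocol and 2.50 with the 300-second CT-based reference (bias −0.05, or −2.0%; 95% limits of agreement −0.15 to +0.05; n = 36)."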